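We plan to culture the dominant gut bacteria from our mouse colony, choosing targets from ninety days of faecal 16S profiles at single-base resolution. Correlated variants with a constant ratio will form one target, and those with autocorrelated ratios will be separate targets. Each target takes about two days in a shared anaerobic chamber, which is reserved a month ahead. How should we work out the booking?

Your schedule rests on a head count, and that count assumes that whatever moves as one is one. Tightly linked individuals can break that assumption, as can a single type whose members differ in composition.

Two gut species that feed each other might become one target, leaving you short of days and missing a partner. Gene copies shared unevenly among strains might become two, and you'd spend days hunting an organism you already had. This is suggested by a little oral data, so I can't say how often it affects mice, or which error would dominate.

Settle the targets before booking. Ratio behaviour can flag a pair, but cannot confirm or exclude a common cell. Classify both sequences and search whole genomes of the matching taxa and relatives, including mouse isolates. Allow two days for a tightly covarying pair found exactly at separate loci in one genome. Allow four for a pair matching different taxa closely and each other's genomes poorly, even if its ratio never budges. For close pairs with no genome containing both, book two days and hold two in reserve until you've sequenced the first isolate.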